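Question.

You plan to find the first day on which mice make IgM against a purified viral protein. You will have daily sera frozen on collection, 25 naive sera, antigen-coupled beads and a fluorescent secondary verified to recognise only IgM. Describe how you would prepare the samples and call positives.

Model answer. Cross-reaction with IgG is the obvious concern, but the secondary's verified specificity removes it.

More important is that a trace target must be detected in a whole biological fluid. Other components of such fluids can impede the detecting reaction, even after dilution. For example, small solutes in blood plasma reduce its digestion by a protease even in dilute runs, and dialysis relieves this. In promptly frozen serum the interfering component is complement, which probably obstructs the secondary antibody. Early IgM could be missed, placing onset too late.

Complement can reduce signals two- to tenfold while strong controls remain positive. Dilution may restore abundant IgG, but weak IgM can stay hidden throughout. I would therefore heat sera once at 56°C for 30 minutes and test at 1:20. Positives must exceed the mean plus three standard deviations of the naive sera, heated identically. Because findings differ among labs, I would first compare heated and unheated aliquots, keeping heating for the whole series if it improves separation from negatives.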